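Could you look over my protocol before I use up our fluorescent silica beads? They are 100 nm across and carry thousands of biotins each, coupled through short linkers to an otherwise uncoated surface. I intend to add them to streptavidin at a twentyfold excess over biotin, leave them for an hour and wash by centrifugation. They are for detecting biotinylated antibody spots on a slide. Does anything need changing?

Go ahead as written. Loading becomes very slow when scarce biotins are submerged in dense PEG as long as their tethers. Your beads have plentiful biotin and no polymer brush to hide it, so excess streptavidin should coat them readily.

Add the beads gradually to the stirred protein to minimise cross-linking, wait the hour and wash thoroughly, since free streptavidin would block your spots. Make the usual checks for clumping and for binding to a biotinylated spot beside a blocked one, then run your slides.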